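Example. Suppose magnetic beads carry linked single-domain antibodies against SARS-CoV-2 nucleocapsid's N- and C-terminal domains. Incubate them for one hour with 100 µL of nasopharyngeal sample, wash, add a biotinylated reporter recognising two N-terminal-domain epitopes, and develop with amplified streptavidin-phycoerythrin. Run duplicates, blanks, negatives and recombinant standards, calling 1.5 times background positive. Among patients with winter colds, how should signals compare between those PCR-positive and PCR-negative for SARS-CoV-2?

Picture a nucleocapsid molecule coming off the swab. It may be inside a virion, in cell debris or free in the fluid, often bound to RNA. Behind an intact membrane it cannot reach your beads and leaves with the wash. You don't mention lysis, but infected cells make and release abundant nucleocapsid, so nearly all of it would have to be hidden or degraded during storage to erase the difference between groups. That is unlikely in acute infection, although a mild detergent would help weak samples.

During the hour with the beads, an accessible molecule is caught by either domain, and the linked antibodies help hold it through washing. It then meets the reporter, and you might wonder whether capture has already occupied the N-terminal site it needs. However, nucleocapsid forms dimers and larger assemblies, presenting at least two N-terminal domains, and your reporter has two epitopes to choose from. Competition might trim the signal, but should leave plenty of sites for labelling.

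A nucleocapsid from a seasonal coronavirus could make the same journey in these patients. To be counted, though, it must both stay on the bead and retain the reporter. The proteins of OC43, HKU1, 229E and NL63 share only roughly a third or less of their sequence with that of SARS-CoV-2, so strong binding at both steps is unlikely. Rhinovirus, influenza and RSV offer no closely related target.

You should therefore see clearly higher signals in the PCR-positive group, often far above the cutoff and broadly rising as Ct falls, until the assay saturates. PCR-negative patients should cluster near background, even when another virus is causing their cold. Expect some high-Ct or late infections to fall below 1.5 times background because PCR is more sensitive, and an occasional negative to edge over that fairly low threshold.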